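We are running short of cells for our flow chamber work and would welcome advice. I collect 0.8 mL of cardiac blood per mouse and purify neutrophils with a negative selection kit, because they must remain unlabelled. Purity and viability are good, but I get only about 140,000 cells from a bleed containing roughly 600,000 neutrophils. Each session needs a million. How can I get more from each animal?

The usual approach is to pool more untreated donors and clean up the blood with slow spins, but spinning removes only free platelets. Mouse neutrophils often have platelets attached, and these aggregates are probably thrown away during selection.

Stain your starting blood for CD41 on Ly6G-positive cells. If aggregates are common, remove platelets in the donor. Yield may rise two- to threefold, and no downstream effect has been reported, although the evidence is limited enough to warrant a pilot.

1. With ethics approval, give about 2 µg/g of anti-GPIbα intravenously, several hours to a day before bleeding. Give controls an isotype antibody.
2. Confirm with CD41 that platelets have fallen by more than 90%. Handle the mice gently, and watch any expressing human FcγRIIA for shock or thrombosis.
3. Bleed terminally into anticoagulant and count neutrophils before and after selection. Recovery is the final number divided by the starting number.
4. Adopt depletion if recovery improves while purity, viability, CD62L and CD11b remain comparable.

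Compare adhesion on your coating too. If it is weak, try lower shear or pre-perfusion with platelets from undepleted donors. On immune complexes, those mouse platelets must express human FcγRIIA.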